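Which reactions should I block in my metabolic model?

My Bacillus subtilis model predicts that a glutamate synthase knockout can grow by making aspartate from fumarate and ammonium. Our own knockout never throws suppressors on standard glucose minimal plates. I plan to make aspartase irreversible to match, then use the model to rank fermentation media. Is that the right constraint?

That edit would erase a real route and could misrank ammonium-rich media. Once derepressed, aspartase can assimilate ammonium, but it needs much more than the native pathway does. Standard plates can therefore hide readily available suppressors.

Before constraining anything, repeat the selection at both 25 and 134 mM ammonium sulphate, each with and without 74 mM urea. Use about 10⁷ washed cells per plate and wait at least eight days at 37°C. Expect the best recovery with both increases. If colonies appear and depend on aspartase, keep it reversible and make its capacity depend on ammonium.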